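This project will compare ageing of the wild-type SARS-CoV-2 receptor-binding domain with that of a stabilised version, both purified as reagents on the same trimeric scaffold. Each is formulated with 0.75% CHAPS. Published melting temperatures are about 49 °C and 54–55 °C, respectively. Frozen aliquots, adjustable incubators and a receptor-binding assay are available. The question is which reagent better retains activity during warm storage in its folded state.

**Hold temperature.** Both reagents will provisionally be held at 25 °C. The published midpoints were obtained without detergent. In our CHAPS concentration, we expect about 37 °C for wild type and 43 °C for the stabilised version. A conventional 37 °C incubation would therefore compare a half-unfolded protein with one that has little margin.

**Verification.** Detergent effects differ among proteins, even in direction, and CHAPS has not been isolated as the cause here. We will therefore collect 20–95 °C tryptophan spectra for each reagent in final buffer and with CHAPS omitted. Tm will be the point of maximum slope in the first barycentric wavelength transition. The shared hold will lie 10–12 °C below the lower final-buffer Tm and below both onsets.

**Outcome.** Binding on days 0, 1, 3 and 7 will be expressed relative to each reagent's own −70 °C reference.

**Interpretation.** Early loss will prompt a cooler repeat. Preserved binding will be read alongside the melting curves, because cooling may allow refolding. Aggregation temperature will not be used to rank folding stability.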